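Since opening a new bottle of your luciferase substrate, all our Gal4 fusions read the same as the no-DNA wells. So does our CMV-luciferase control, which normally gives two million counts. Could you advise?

The new substrate is the likeliest cause, since your CMV control has failed too.

1. Check that it matches your enzyme (D-luciferin for firefly, coelenterazine for Renilla) and was fully reconstituted in the correct assay buffer. Firefly also needs ATP and magnesium.
2. Test a previously positive lysate or purified luciferase with the new bottle and an old or borrowed one, side by side. If only the new bottle fails, replace it.
3. If both fail, check the injector, filters and read settings, and try adding reagent by hand.
4. If both work, check the transfection and lysis, including a GFP well next time.

Keep any remaining lysates at −80 °C for rereading. If the bottle is at fault, please send us the lot number, storage details and comparison readings so we can look into a replacement.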